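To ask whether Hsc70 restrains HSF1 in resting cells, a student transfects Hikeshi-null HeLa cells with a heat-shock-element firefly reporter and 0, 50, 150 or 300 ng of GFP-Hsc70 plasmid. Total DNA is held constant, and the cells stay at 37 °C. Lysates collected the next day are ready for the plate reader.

**What would a quick reading get wrong?** It would take brighter wells to mean that Hsc70 activates HSF1. Expect this construct to increase light even if Hsc70 is a repressor.

**Why might light increase?** Without Hikeshi, even abundant Hsc70 remains mostly cytoplasmic, apart from nuclear HSF1. There it may keep its client luciferase active longer, although that explanation is untested.

**How should the student test repression?** The student should add a classical nuclear localization signal to bypass Hikeshi, titrate both constructs, and require both luminescence and HSF1 target transcripts to fall.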